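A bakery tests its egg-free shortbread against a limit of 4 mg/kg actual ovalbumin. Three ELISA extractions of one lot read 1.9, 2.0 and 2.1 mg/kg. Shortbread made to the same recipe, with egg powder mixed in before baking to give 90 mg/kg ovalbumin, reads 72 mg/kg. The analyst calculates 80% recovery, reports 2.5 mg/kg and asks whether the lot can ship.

Question 1. Is 2.5 mg/kg justified?

No. Recovery from baked food can fall steeply with concentration, even with identical baking. At a plausible trace recovery of 40%, this lot contains 5 mg/kg and fails.

Question 2. Do the close replicates help?

They show only precision, because all three can share the same bias.

Question 3. What should the analyst do?

Hold the lot. Bake references containing 0, 2, 4, 8 and 20 mg/kg, extract them alongside it, and interpolate between those whose readings bracket the sample's. Trace recovery varies, so it must be measured.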